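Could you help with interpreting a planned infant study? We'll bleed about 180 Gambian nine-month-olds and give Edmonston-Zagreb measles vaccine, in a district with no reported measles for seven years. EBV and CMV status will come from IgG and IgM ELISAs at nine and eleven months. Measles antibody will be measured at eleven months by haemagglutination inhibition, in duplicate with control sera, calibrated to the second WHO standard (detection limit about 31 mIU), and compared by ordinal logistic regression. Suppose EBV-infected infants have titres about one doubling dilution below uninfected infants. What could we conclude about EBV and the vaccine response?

An eleven-month titre reflects the vaccine response provided that earlier measles antibody contributes little. Maternal IgG could blunt the vaccine, but with a half-life of roughly a month, it will have fallen a hundredfold or more by nine months, leaving most infants near or below your detection limit. Natural measles is very unlikely after seven years without a reported case. To produce a twofold shift across a group, residual antibody would have to be both fairly common and concentrated in the EBV-infected infants, and there is little reason to expect that here. The titres can reasonably be read as vaccine responses.

One doubling dilution is within assay variation for a single serum, but that variation averages down across groups, and ordinal regression suits these stepped readings.

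Provided the confidence interval excludes no difference, you could conclude that EBV infection around the time of vaccination is associated with roughly half the measles antibody level two months later. That is an observational association, consistent with EBV dampening the antibody response to the vaccine.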